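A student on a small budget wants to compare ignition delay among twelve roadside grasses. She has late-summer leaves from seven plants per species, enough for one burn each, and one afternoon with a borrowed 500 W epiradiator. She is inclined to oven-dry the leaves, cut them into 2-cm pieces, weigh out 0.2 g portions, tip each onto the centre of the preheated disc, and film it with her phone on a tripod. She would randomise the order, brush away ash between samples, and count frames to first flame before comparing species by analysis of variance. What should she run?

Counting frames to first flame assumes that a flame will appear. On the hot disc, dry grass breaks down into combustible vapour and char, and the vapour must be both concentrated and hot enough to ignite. It also assumes that the flame comes late enough to time. With only one burn per plant, she needs to know whether this heating puts her samples between those two limits. General principles do not settle which limit is nearer. What little experimental evidence there is suggests that fine grass laid directly on a 500 W disc usually ignites instantly. All twelve species could then read close to zero, and neither more frames nor more plants would be likely to separate them.

She should run the comparison with the leaves on wire mesh about 1 cm above the disc, so that they heat more slowly. The first few minutes should go to spare roadside grass, dried and cut like the real portions. She can adjust the gap until the thinnest leaves take clearly longer to ignite than to place, while the thickest still flame. Keeping that gap unchanged, she can then film the 84 randomised burns and compare the delays by analysis of variance.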